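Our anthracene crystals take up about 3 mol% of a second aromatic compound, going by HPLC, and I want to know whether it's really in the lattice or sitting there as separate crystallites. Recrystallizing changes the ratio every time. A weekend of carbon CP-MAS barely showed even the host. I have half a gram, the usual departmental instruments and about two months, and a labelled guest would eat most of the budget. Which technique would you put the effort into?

I'd put the effort into powder X-ray diffraction, with physical mixtures as controls. Anthracene's very slow proton relaxation probably defeated your CP-MAS, and labelling wouldn't remove that delay.

1. Make one uniform batch and assay it by HPLC. Crystallize pure host and pure guest the same way, then prepare blends containing 1, 3 and 5 mol% guest, about 30 mg each.
2. Run long scans over the strongest guest reflections. If they are clear in the 3% blend but absent from your sample, ordinary guest crystallites cannot account for most of it.
3. Add silicon as an internal standard and refine the host cell at a fixed temperature. Your variable batches are useful here, because a systematic change with guest content is positive evidence of incorporation. Grind gently and use a spinning capillary if possible, since anthracene plates orient strongly.

An unchanged cell is inconclusive for a similarly sized guest, so back this up with fluorescence on the same samples. If the guest accepts energy from anthracene, quenched host emission with monomer-like guest emission strongly supports molecular dispersion. For a guest such as tetracene, I'd do this first.

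Otherwise, use DSC in sealed pans, looking for a eutectic melt present only in the blend. Dissolving a few crystals in stages and running HPLC on each fraction will also reveal surface enrichment.

If these are inconclusive and the guest has a carbon signal clear of the host's, retry CP-MAS after dry ball-milling a portion with about 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes). The paramagnetic copper can shorten T1 greatly, but anthracene may react with it, so recheck HPLC, diffraction and T1. Treat a blend identically, since milling can itself drive guest into the lattice.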